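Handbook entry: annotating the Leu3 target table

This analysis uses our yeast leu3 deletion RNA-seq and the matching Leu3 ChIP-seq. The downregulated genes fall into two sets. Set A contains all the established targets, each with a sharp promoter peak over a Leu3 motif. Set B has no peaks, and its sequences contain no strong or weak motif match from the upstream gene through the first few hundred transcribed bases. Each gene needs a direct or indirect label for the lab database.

1. Look for responsive genes that have a proximal motif but lack a peak. These would need to remain candidate direct targets, because ChIP can fail at occupied sites, including those beside transcription starts, and can fail again in a second dataset. Here there are none. The Set B search already covered the promoter and the region beyond the start site, leaving no recognizable site for ChIP to have overlooked.

2. Enter Set A as likely direct. Dependence on Leu3, a focused promoter peak and an underlying motif all support the same reading.

3. Enter Set B as likely indirect. These genes respond to the deletion but have neither binding signal nor a recognition site, so the ordinary overlap of peaks and expression gives the right labels. Retain the word "likely", since the route by which they respond has not been identified.

4. Record the motif model, search window and peak settings so that others can reproduce the calls.

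5. Submit the table. UV footprinting and motif mutation are unnecessary for this sorting, because both examine particular motifs and Set B offers none.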